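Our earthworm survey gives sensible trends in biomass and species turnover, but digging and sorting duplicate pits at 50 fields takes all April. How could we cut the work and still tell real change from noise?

I'd keep all 50 fields, dig one pit in most, and retain duplicates in about 15. That is 65 pits instead of 100, or about a third less digging and sorting. For a survey-wide trend, the number of fields usually matters more than pits per field, and the remaining duplicates still measure your sampling noise. Choose them at random within soil or management types, and rotate them each year.

Test this on your existing data first. Drop pits at random to mimic the design, rerun the analysis a few hundred times, and see how much the intervals widen and how often your conclusions survive. Try 10, 15 and 25 duplicated fields, and take the smallest number that still detects a change you would care about.

Biomass will probably cope better than turnover, because a single pit misses more species and so inflates apparent losses and gains. Calculate turnover on a one-pit basis throughout, including the old years, or the redesign will itself look like change. Then use the turnover between duplicate pits on the same day as your noise benchmark. Evidence of real change is the amount by which turnover between years exceeds that, with intervals from resampling whole fields. Look for it to persist, since a dry April can lower catches everywhere.

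You may need fewer duplicates still if you randomly split each pit's individual worms into two halves on the computer. Turnover between halves gives a same-day benchmark, and you then compare years using those same halves. Worms clump, so this could understate noise. Check it on your old data by comparing halves from the same pit with halves from duplicate pits, and cut further only if they give similar turnover.

If single pits prove too noisy, or travel takes much of the time, keep the duplicates and visit fewer fields. Ten fields every year, plus two alternating sets of 20, means 60 pits and only 30 visits. That is also better if you need results for individual fields, though most would be updated only every second year.

Keep the pit size, depth and sorting method unchanged, as rushed sorting misses the small worms. You can also ease April by weighing the worms fresh, preserving them and identifying them later in the year. Keep each pit's catch separate, since your noise estimate depends on it.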